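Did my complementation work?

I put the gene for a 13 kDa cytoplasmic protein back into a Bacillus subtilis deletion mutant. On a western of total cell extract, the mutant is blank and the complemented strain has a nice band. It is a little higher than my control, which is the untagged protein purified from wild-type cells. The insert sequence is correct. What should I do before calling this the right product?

Best answer: Most people would rerun it beside the pure control, but extract itself can hold a small protein back, and that gap would simply recur. Instead, add purified protein to mutant extract, then add sample buffer. Match your complemented sample's cell equivalents and approximate band strength. Run pure protein, this mixture, your sample and plain mutant in adjacent wells. With the mutant blank, a band level with the mixture supports your identification. The effect is only narrowly documented, so let the first two wells tell you whether Bacillus extract causes it. Next time, include the mixture from the outset.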